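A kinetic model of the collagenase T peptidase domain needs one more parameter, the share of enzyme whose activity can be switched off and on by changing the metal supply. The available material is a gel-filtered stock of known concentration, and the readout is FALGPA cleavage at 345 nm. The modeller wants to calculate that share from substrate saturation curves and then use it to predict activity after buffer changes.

The usual approach is to remove zinc with 1,10-phenanthroline, return it, and compare with the stock. Its flaw is assuming that removal is complete and reversible, and that the stock was fully active.

Start from v = Vmax[S]/(Km + [S]). If molecules are either working or idle, Vmax = f × kcat × [E], where f is the working fraction. Metal loss then lowers Vmax while leaving Km nearly unchanged.

After chelation, let r be the fraction still working, a the reloadable fraction and d the permanently inactivated fraction, so r + a + d = 1. Call Vmax without added metal V0, with both zinc and calcium V2, and for mock enzyme given both metals Vref. At equal enzyme concentration:

r = V0/Vref

a = (V2 − V0)/Vref

Fold rescue = V2/V0 = 1 + a/r

The desired parameter is a, and the chelator largely determines it. Overnight phenanthroline makes d about one half and a nearly zero, whichever of the two metals are supplied. EDTA leaves reloadable enzyme, although it needs both together. Because r stays substantial, expect rescue of only about fourfold.

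The measurements follow from these terms.

1. Incubate overnight at 4 °C with 10 mM EDTA, and without it for the mock.
2. Desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2.
3. Supply each, at 0.1 mg/ml, with nothing, 10 µM ZnCl₂, 10 mM CaCl₂ or both for 30 minutes at 4 °C.
4. Measure 10 µg/ml enzyme in matching buffers at 25 °C across 0.03–3.5 mM FALGPA. Add a stripped sample assayed in 1 mM EDTA to find the floor.
5. Fit independently repeated triplicates and calculate a. Substituting unsupplemented stock for Vref could double it.

Laboratories do not all see the same behavior, so measure a with each chelator before fixing it in the model.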